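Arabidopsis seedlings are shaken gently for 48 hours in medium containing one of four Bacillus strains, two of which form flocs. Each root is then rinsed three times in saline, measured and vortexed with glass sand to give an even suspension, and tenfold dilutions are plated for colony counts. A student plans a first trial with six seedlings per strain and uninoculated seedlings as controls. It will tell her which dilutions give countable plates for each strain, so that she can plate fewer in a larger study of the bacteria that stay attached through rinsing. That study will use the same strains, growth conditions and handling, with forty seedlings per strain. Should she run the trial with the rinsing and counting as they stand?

What she needs from this trial is a dilution range that will still work when she has forty seedlings per strain. So let's see whether she could get nicely countable plates now and be misled later.

The flocs are the first thing I'd wonder about. A clump might ride through the rinses on a root and raise its count. That would matter if she were claiming a particular adhesion mechanism, but she's studying whatever stays attached through rinsing, and a floc that stays meets that definition. It will also get the same rinses in the larger study. If she washed harder just for the trial, she'd be choosing dilutions for a different population.

Then there's clumping on the plates, since one aggregate gives one colony and lumpy suspensions dilute erratically. But the roots are vortexed with sand to an even suspension, which deals with the erratic dilution. Some short chains might remain and make colonies an underestimate of cells, though they'd do so equally in both experiments, so the countable dilution wouldn't shift. The same goes for any cells that the sand kills or fails to release.

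Could six seedlings be too few? They won't capture the extremes among forty, especially if the floc formers vary more. Still, she only has to locate each strain on a tenfold scale. One plate is countable over about a tenfold range, and two or three adjacent dilutions cover a hundredfold to a thousandfold. Six roots should show roughly where the centre lies and whether a strain is so variable that it needs the wider span. Differences in root size will be part of that spread, and she's measuring the roots anyway.

Contaminants could give countable plates for the wrong reason, but the uninoculated seedlings should expose any background from the seeds, medium or handling. And since the strains, growth conditions and handling all carry over, I can't see a systematic difference that would make the trial point to the wrong plates. Even an imperfect rinse or recovery is something she wants represented in it.

So yes, she should run the trial with the rinsing and counting as they stand.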